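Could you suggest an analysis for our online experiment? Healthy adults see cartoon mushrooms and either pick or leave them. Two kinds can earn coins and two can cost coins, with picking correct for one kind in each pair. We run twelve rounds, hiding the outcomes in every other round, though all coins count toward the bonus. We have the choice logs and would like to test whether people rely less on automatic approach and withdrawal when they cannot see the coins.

Plan for the opposite result. Hiding outcomes can enlarge measured Pavlovian bias by something like 40%, because picking declines chiefly for mushrooms that threaten a loss. Overall scores may still rise, so they cannot answer your question.

Start with each player's accuracy by mushroom and round. For visible and hidden rounds separately, take (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), where go means picking. Show how all four conditions shift, alongside total accuracy and go minus nogo accuracy.

Next, fit a mixed model crossing action, valence, round type and centered round number, since hidden rounds fall later. Assign +0.5 to leave, avoid and hidden, and −0.5 otherwise. A positive action × valence × round type coefficient indicates increased bias. Include its player random slope if estimable.

The expected increase has little evidence behind it, so verify it with trial-level logistic regression and comparisons of adjacent rounds.

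Finally, diminished perceived control and general caution could each explain it. Gather control ratings, and compare models in which round type changes Pavlovian weight, go bias or both.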